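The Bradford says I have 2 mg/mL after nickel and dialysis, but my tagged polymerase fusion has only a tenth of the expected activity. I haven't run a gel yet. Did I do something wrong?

Not necessarily. Bradford measures total protein, so my first guess is that much of your 2 mg/mL isn't polymerase, which is common after a single nickel step. Run the gel before changing anything, loading about 2 and 10 µg alongside the lysate and any undialysed eluate.

- If you see many bands, host proteins are inflating the concentration. Use less resin, wash with 30 to 40 mM imidazole, and add a heparin column with a 0.1 to 1 M NaCl gradient.
- If smaller bands dominate, suspect proteolysis, often at the fusion linker. Work quickly and cold with EDTA-free protease inhibitors. Heparin may separate the fragments too.
- If there is one strong band of the right size, suspect inhibition or inactive enzyme. Assay a dilution series beside a trusted polymerase. Better activity per microgram on dilution points to carried-over salt, another inhibitor or simply a saturated assay. Check the magnesium as well.

For a clean but weak sample, spin it hard and remeasure the supernatant, since low-salt dialysis can cause aggregation. An A260/A280 well above 0.7 suggests bound nucleic acid, which a 1 M NaCl wash on nickel helps remove.

A good starting storage buffer is 20 mM Tris pH 8, 100 mM KCl, 1 mM DTT, 0.1 mM EDTA and 50% glycerol at −20 °C. If activity stays low, try cleaving off the fusion partner.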